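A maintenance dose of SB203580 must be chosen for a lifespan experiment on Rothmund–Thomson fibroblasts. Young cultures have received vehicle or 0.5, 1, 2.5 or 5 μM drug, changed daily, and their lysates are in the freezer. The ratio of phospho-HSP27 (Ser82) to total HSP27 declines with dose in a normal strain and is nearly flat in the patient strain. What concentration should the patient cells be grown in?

Most people would extend the dose range until phospho-HSP27 fell. To see why that can fail, consider where the signal comes from. Roughly,

Ser82 signal ∝ (MK2 input + other kinase input) / rate of phosphate removal.

Blocking p38 removes the first input. If the second is small, the band fades. If the second can sustain phosphorylation, the curve stays flat even at full inhibition. This is the likely explanation in Rothmund–Thomson cells, although evidence is sparse and no responsible kinase has been identified.

A better measure must therefore sit upstream of HSP27. p38 directly phosphorylates MK2 and slows its migration, so an antibody to total MK2 reveals an activated upper band, U, and a lower band, L. The shifted fraction is

f = U/(U + L).

Rerun the lysates with good separation at 45–50 kDa, and confirm that vehicle gives a doublet. Choose the lowest dose at which U vanishes while L remains. Use f only to compare lanes, as it has no validated threshold. Leftover phospho-HSP27 at that dose is no reason to add more drug.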